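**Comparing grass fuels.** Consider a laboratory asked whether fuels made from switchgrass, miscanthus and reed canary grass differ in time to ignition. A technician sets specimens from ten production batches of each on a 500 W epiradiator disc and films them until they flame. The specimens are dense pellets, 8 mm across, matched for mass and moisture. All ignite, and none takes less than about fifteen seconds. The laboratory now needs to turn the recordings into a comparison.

An ignition test is informative only if the delay clearly exceeds the time needed to position the specimen. Loose grass blades can fail this requirement, because they heat through almost immediately on the disc and their delays shrink towards zero. They are better tested on wire mesh about 1 cm higher, at 370–400 °C.

Here the grass has been compressed into thick pellets, which warm far more slowly. The shortest delay is about fifteen seconds, against a placement time of a fraction of a second. Direct contact has therefore produced usable measurements, and the apparatus needs no alteration.

The ordinary analysis follows. Divide the number of frames between contact and first flame by the frame rate, and average any repeated specimens within a batch. Plot the batch values, then compare the three fuels by analysis of variance, taking logarithms if spread increases with the mean. Give the estimated differences with confidence intervals, and state the heater power, specimen position, pellet dimensions and moisture. The findings apply to these pellets under these conditions and should not be extended to standing grass.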